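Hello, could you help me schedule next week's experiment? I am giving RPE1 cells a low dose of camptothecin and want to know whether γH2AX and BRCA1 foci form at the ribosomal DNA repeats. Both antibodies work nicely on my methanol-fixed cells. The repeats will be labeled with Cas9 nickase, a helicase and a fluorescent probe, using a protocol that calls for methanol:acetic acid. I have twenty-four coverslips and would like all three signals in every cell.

Schedule the antibodies first. Starting with the FISH fixative would extract histones and could leave almost no γH2AX at your low dose, and BRCA1 is also sensitive to acid. Once staining is finished, however, it tolerates that fixative.

On Monday, fix for 5 minutes in prechilled 100% methanol at −20°C, rinse in PBS, block with 1% BSA and incubate with primaries overnight at 4°C.

On Tuesday, give the fluorescent secondaries one hour at room temperature. This step must also precede the acid. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and run FISH at 37°C. Skip formaldehyde, which is unnecessary and likely to restrict Cas9 access.

Expect similar focus counts, possibly with weaker contrast and lower colocalization. Choose thresholds on finished samples, and start with about 50 cells per condition per replicate.

Other groups have had mixed success, and the count evidence does not cover BRCA1. Reserve coverslips to compare methanol-only, acid-first and acid-last processing across doses, and recount after hybridization.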